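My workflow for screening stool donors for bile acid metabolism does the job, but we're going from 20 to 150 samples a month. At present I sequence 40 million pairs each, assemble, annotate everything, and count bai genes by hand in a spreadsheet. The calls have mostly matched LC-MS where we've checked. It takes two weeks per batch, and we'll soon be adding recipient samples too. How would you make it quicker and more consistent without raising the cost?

I'd drop routine assembly, map reads directly to a curated bai reference, and sequence less deeply. Analysis should then take about a day per batch.

1. Build a fixed protein reference from confirmed producers, such as Clostridium scindens, C. hylemonae, Peptacetobacter hiranonis and Eubacterium sp. c-25, plus the operons in your own assemblies. Add Dorea sp. AM58-8 and uncultured Oscillospiraceae (CAG:103, UBA11811), since the latter often supply most gut baiE. Include related non-bai proteins as decoys to absorb false hits.
2. Trim with fastp, remove human reads, and search with DIAMOND blastx. Start at 80% identity over at least 30 amino acids, keeping each read's best hit and requiring two independent fragments per gene.
3. Normalize for gene length and to single-copy marker genes. As a starting rule, report positive for baiE plus baiG or baiI alongside the other five genes, negative when those three are all undetected, and otherwise indeterminate, since some producers lack baiG or baiI.
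4. Subsample your existing data to 2, 5 and 10 million pairs, and choose the lowest depth that preserves your calls and their agreement with LC-MS. I'd expect 5 to 10 million to suit donors rich in producers, with indeterminates and negatives topped up. Fix the thresholds, then test them on samples you held back.
5. Run everything in Snakemake or Nextflow with a versioned database and an automatic report. Include a blank and an aliquot of one pooled stool on every plate.

At 5 million pairs, 150 samples use about the same sequencing as your current 20. Extraction and library costs will still grow, so price reduced-volume preps. If the total budget is fixed, screen with baiE qPCR and sequence only shortlisted donors, checking first that the primers cover the variants in your assemblies.

Recipients need their own validation, because antibiotics can deplete producers and diarrheal stool can be rich in human DNA. Hits to baiA, baiB, baiCD, baiF and baiH can persist without producers, probably from related enzymes, so never let them substitute for baiE. A producer at 0.1% yields only about one baiE read pair in 5 million, so report absence as below detection. LC-MS is the better choice when the question is whether conversion has recovered.

Keep running chemistry on indeterminate samples and about 10% of the rest, and save assembly for disagreements, which is where missing reference variants will turn up.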